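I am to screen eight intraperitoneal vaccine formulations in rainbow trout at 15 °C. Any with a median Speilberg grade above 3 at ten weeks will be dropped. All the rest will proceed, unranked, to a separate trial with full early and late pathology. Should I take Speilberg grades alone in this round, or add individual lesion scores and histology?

A combined grade makes me pause, because changes that count only alongside other changes tend to vanish from it. Speilberg admits pigment only at grades 5–6, whereas trout can have pigment without adhesions, even from plain bacterin. Abdominal fluid and microscopic fibrin go unrecorded as well. Some low scorers here may well have all three.

For that to mislead us, though, a low grade would have to be taken as proof of safety. Here it merely sends a formulation on to full examination. Extra findings could neither rescue a high scorer nor stop a low one from advancing, so the list would be identical. I will take Speilberg grades alone.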